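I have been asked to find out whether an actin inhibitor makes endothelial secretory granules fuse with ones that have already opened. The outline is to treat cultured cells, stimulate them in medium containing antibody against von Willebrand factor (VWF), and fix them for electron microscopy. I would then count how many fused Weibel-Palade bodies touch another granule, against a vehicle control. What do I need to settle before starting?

The antibody would be present while the granules are releasing their contents, and that catches my eye. It can hinder VWF release, so I cannot assume it just labels. In human umbilical vein endothelial cells given PMA, antibody plus cytochalasin E brings about half of fused granules into contact, up from a tenth. Antibody alone does little, and that drug alone gives no rise, even though granules reportedly can stay open for minutes. For another drug or cell type the interaction is only a possibility, but I should design for it.

I'll stimulate without antibody at matched pH, fix, label external VWF with antibody and 10 nm gold, and score serial sections.

If I inherit an increase measured the old way, I'll repeat drug and vehicle with and without antibody, label all four after fixation, and score blind across at least three independent experiments. A rise that needs antibody gets reported as such. One that holds without it goes to live imaging to check merging.

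My estimate of the inhibitor's effect will come from the antibody-free pair.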